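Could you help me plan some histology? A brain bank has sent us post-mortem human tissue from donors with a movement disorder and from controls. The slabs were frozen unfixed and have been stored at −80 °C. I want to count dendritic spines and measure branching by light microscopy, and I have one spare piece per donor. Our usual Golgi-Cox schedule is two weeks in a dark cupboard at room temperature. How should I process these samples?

Do the whole impregnation in ice water, and allow 30 days. Unfixed brain digests itself quickly once thawed and warm, probably before the stain gets inside. Your cupboard schedule could reveal only about a quarter of the neurons that cold staining would, and warming to 37 °C would make the decay worse.

1. Prepare a solution containing 1% each of mercuric chloride, potassium dichromate and potassium chromate, and chill it. Use gloves and a fume hood, and collect it as hazardous waste. Do not substitute a silver nitrate variant, which mainly labels vessels in the cold.
2. Thaw each slab just enough to trim it to 3 mm, and immerse it promptly.
3. Stand the sealed jars in an ice-water bath in darkness. Arrange for someone to replenish the ice, including at weekends. A 4 °C refrigerator is a reasonable second choice.
4. Replace the solution with a fresh, chilled batch on days 1, 8, 15, 22 and 28.
5. Remove the slabs on day 30. Cold slows filling, so stopping halfway gives about as many cells but fewer spines and branches.
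6. Transfer them to 30% sucrose for three days, then cryosection, develop and mount as usual.
7. Examine 100 µm sections of the spare pieces first. Record somata per field, spines per 100 µm and Sholl intersections, excluding stained vessels. Judge completion by spines and branching, because soma counts level off earlier.

Expect somewhat shorter visible dendrites in exchange for many more neurons and spines. If full dendritic reach matters, stain a warmer test piece alongside a cold one, matching donor, region and depth. That comparison is also worthwhile outside the cerebellum, since the evidence rests on few replicates and comes mainly from that region.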